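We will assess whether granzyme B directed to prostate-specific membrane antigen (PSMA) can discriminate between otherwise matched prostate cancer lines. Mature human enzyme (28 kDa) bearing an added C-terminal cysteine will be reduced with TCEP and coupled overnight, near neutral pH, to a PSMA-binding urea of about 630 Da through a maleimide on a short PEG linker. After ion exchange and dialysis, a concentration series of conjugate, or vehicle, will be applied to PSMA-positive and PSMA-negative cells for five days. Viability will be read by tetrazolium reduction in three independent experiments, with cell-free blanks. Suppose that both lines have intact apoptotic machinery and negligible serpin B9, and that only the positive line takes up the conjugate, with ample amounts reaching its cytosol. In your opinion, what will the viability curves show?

If I follow one granzyme B molecule through this, my first hazard is TCEP, which could open my structural disulfides and let maleimide cap them overnight. That would have to disable most of us to erase killing. My exposed terminal cysteine is much easier to reach than disulfides in a folded protease, so mild reduction should leave plenty active, which a peptide cleavage assay would confirm. Near neutral pH, the maleimide also largely spares the N-terminal isoleucine I need for catalysis.

Next I wait in medium, where serum inhibitors could trap me. However, I am fairly resistant to them, and I need only hours to enter. Endosomal confinement would ordinarily be my biggest obstacle, but ample cytosolic delivery is given. Could the reducing cytosol then disable me? It is where I normally work, and without serpin B9 I can cleave Bid and procaspases within minutes to hours. My small C-terminal attachment should not obstruct that. By day five, the cells I killed have long stopped reducing tetrazolium.

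I therefore expect a dose-dependent, roughly sigmoidal fall in viability in the PSMA-positive line, while the negative line stays near vehicle levels. The curves should clearly discriminate between them, although these facts do not fix the EC50.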